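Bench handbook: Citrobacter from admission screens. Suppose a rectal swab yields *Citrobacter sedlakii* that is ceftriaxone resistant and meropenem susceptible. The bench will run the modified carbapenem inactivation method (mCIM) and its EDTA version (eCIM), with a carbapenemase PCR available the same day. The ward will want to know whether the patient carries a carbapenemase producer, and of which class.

The species matters here. Meropenem-susceptible *C. sedlakii* with extra gene copies for its serine enzyme SED-1 can be positive in both tests without a metallo-β-lactamase (MBL). The heavy inoculum lets weak serine activity deplete the disk, while EDTA's effect remains unexplained.

1. If both tests are positive and no MBL gene is found, report "class unconfirmed" and maintain precautions. Low carbapenem MICs, ceftazidime-avibactam susceptibility and negative PCR also occur with real MBLs such as IMP-27.
2. Repeat the mCIM with imipenem and imipenem-relebactam disks in separate tubes (1 µL loopful, 2 mL broth, four hours, 35°C), because relebactam does not inhibit MBLs.
3. Include KPC, NDM and carbapenemase-negative controls, because there is no established cutoff.
4. Count even partial zone recovery, from nothing to roughly 15 mm, as support for a serine enzyme. That could still be a true carbapenemase such as KPC.
5. Sequence unresolved isolates, including those with absent or unclear recovery, because PCR misses some carbapenemases.
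6. Report any confirmed MBL. Otherwise, continue precautions until inhibitor tests or sequencing argue against one and serine carbapenemases are excluded.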